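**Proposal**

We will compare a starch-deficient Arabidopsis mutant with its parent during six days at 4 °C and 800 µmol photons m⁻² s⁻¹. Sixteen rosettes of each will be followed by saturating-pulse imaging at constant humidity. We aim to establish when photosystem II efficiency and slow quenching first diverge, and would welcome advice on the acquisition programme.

**Review**

Looking for an onset invites dense sampling, and here every sample perturbs the apparatus under study. Such perturbations can accumulate in living material, controls included. Neuroscientists encounter this when a calcium sensor gradually makes neurons overexcitable, although early checks look normal.

In this proposal the sensor is the pulse, which floods electron carriers, possibly causing damage that cold leaves are slow to mend. I would expect excessive sampling to lower efficiency and perhaps raise slow quenching. If the mutant is more susceptible, the apparent onset of cold injury could really be the onset of measurement injury.

Let this risk determine the programme. Sampling more often than hourly reportedly inhibits chilled plants substantially despite adding little light, although the effect is unquantified. Begin at 60 minutes. For slow quenching, pulse again after two minutes of darkness, avoiding longer periods, which can themselves be stressful. Reserve plants of both genotypes for predawn readings only, compare Fv/Fm daily, and sample less often if the imaged set declines faster.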